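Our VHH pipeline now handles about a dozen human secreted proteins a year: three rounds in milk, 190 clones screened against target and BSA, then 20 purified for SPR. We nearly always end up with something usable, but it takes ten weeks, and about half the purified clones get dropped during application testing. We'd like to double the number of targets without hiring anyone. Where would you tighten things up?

I'd move application testing ahead of purification, since half your purification and SPR effort goes on clones you discard.

Sequence the ELISA hits, group them by CDR3, and test one or two per family as crude periplasmic extracts in a small version of the final assay, using native antigen in its real matrix. Rank off-rates from the same extracts, which needs no concentration measurement, then purify only six to eight. For cell assays that won't tolerate extract, use small VHH-Fc transfections.

Next, pan three or four targets in parallel and screen 95 clones each after round two, keeping round three and a second plate for poor enrichers.

Before switching, review why last year's clones failed. If they missed native protein, pan in solution on biotinylated, mammalian-expressed antigen. If they aggregated, add a heat challenge to the extract screen. If they cross-reacted, screen against the target's relatives alongside BSA, including any found in milk, since binders to those can survive panning in milk.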